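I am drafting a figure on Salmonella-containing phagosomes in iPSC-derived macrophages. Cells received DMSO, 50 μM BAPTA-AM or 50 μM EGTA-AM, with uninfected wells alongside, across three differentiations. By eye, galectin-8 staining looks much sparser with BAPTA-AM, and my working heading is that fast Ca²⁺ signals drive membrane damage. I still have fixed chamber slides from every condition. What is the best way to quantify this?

Hold that heading until you have stained the remaining slides for galectin-3, together with galectin-8 and LAMP1. Your pattern would also appear if BAPTA-AM simply stopped galectin-8 from reaching broken phagosomes. Its recruitment can rely on local Ca²⁺ leakage, which BAPTA captures faster than EGTA does. Galectin-3 continues to label damage in chelated cells.

Check that the infected DMSO slides have clear, unsaturated galectin-3 labelling. Threshold the channels independently, and tally compartments with either galectin alone or both. Take D as galectin-3-only plus double-positive compartments per cell, using a fraction of all compartments if their numbers differ. Calculate ΔD = mean D(infected) − mean D(uninfected), and compare treatments within each differentiation. Show galectin-8 in a separate graph.

If ΔD holds or rises with BAPTA-AM, your figure is probably about impaired galectin-8 recruitment, although off-target chelator effects cannot be excluded. If ΔD also falls, test protection by measuring release of preloaded dextran. That assay will also address small lesions, which galectin-3 can overlook because it favours extensive damage.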